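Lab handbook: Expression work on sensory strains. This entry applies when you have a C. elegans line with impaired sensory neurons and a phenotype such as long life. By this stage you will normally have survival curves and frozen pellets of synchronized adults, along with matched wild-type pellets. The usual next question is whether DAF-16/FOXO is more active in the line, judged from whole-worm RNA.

Measure the genes DAF-16 turns down as well as those it turns up. In daf-10 young adults, sod-3 and mtl-1 are not induced although longevity largely requires daf-16, so those reporters alone can give a false negative.

1. Center the panel on dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. Repressed targets make up most of the signature that daf-10 shares with daf-2. Expect decreases of roughly two- to fivefold.

2. Add sodh-1, a less certain induced candidate, plus sod-3 and mtl-1. Run a daf-2 control to show that your assay can detect induction.

3. Use several reference genes and at least three biological replicates. Calculate log2 fold change as −ΔΔCt and average each direction separately, since pooling dilutes or cancels the signal. A coherent fall in repressed targets is consistent with activation by itself.

4. Keep bacterial conditions identical, because many of these genes respond to microbes.

5. Resolve specificity with crosses. Several markers also need DAF-12 for repression, but discarding them would discard much of the signal. Measure the mutation's effect in wild-type, daf-16 null and daf-12 null backgrounds, comparing each double with its single null. Claim DAF-16 dependence only when the effect shrinks without daf-16 and a two-way ANOVA on ΔCt shows a significant interaction.

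6. Profile genome-wide if the panel is flat or the line is uncharacterized. Test raised and lowered genes separately against several DAF-16 lists, plus DAF-12 and pathogen-response lists, by hypergeometric test. Chance overlap is nK/N for n changed genes, K targets and N measured genes. Confirm new markers by qRT-PCR.

7. Test whether each null suppresses the phenotype, because expression does not establish function.

8. Revalidate the panel in every line, since it rests mainly on one allele at one age. Remember that whole-worm RNA can hide induction confined to one tissue.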